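Many responses level off while the activity driving them is still far below its maximum. Losses within that margin are invisible.

In mice lacking adaptive immunity, a generous dose of Borrelia lets a poorly colonising mutant equal its parent, probably because the bacterial load can rise only so far. The mutant's handicap appears when the dose is lowered.

In bacterial signalling, a sensor enzyme with a severely reduced phosphorylation rate can still produce the whole downstream response. Its defect emerges when the purified enzyme is timed early in the reaction. Both original measurements are taken where strong and weak performers converge.

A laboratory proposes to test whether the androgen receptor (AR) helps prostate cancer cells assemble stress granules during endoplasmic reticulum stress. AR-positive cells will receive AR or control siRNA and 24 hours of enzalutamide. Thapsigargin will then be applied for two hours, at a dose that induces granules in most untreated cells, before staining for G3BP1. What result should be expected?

Again, one ample stimulus is followed by one late measurement. Thapsigargin corresponds to the generous inoculum, and the granule count to the saturated downstream response. The groups will probably look alike, inviting the conclusion that AR is uninvolved.

The working window is known for arsenite. Enzalutamide enables granules at about 20 µM, a dose with no effect alone. AR knockdown reduces them at 30–60 minutes, but scarcely by 75, and makes no difference above 100 µM, probably because severe stress outweighs a supporting factor.

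Mild endoplasmic reticulum stress is also subject to sensitization, but its window must be found. Titrate thapsigargin with and without enzalutamide, and use the lowest dose at which only the combination gives clear granules. Fix at 30, 60 and 75 minutes, adjusting to the pace of the controls. If AR contributes, knockdown should show an early shortfall.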